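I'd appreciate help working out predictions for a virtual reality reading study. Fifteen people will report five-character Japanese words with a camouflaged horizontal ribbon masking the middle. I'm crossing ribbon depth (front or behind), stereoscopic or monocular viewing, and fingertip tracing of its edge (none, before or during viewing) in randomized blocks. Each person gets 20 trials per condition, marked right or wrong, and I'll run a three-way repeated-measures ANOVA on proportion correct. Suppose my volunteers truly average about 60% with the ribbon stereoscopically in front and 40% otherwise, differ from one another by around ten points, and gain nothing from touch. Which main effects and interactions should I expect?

Expect main effects of depth and viewing, plus a depth × viewing interaction. Touch and its three interactions should be nonsignificant, apart from the usual 5% false-positive chance per test.

Averaged over touch, your four means are 60% for stereoscopic-front and 40% for the others. Front therefore beats behind by 50% to 40%, and stereoscopic beats monocular by the same margin. The interaction arises because the front advantage is 20 points with stereopsis and zero without it.

Fifteen people might seem few when they differ by ten points, but differences in overall ability cancel in within-person comparisons. Each person contributes 60 trials to each of those four means, giving group standard errors of roughly 1.6 points for each main effect and 3.3 for the interaction. All three effects are about six standard errors, leaving good power even if the benefit varies somewhat between people. Proportions this near 50% also suit ANOVA well.

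Follow up by testing depth within each viewing mode, since the stereoscopic-front condition drives both main effects.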